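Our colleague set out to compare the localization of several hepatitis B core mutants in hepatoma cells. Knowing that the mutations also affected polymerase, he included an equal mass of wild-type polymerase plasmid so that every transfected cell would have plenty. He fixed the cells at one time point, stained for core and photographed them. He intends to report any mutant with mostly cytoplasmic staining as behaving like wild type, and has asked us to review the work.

A report written now could describe a nuclear mutant as normal. Generous polymerase cotransfection tends to retain core in the cytoplasm, and subtle phenotypes are probably the easiest to lose.

The main correction is to repeat the experiment with polymerase at less than a fifth of the core plasmid's mass. In a 2,000 ng mixture, 250 ng plus 1,750 ng is sensible for all constructs. He should also run each mutant alone and trust shifts whose direction agrees. The size of the bias is unknown, but he can gauge it by giving a nuclear mutant 0, 60, 125 and 250 ng of polymerase plasmid, with core fixed and empty vector making up the difference.

He has also assumed that normal means cytoplasmic. Wild type can be substantially nuclear at 24–48 hours or at low doses. He needs his own baseline across doses and times, followed by comparisons sharing dose, timing and antibody.

We recommend three independent repeats, coded scoring of about 500 positive cells per sample, a blot for comparable expression and fractionation to support any shift.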